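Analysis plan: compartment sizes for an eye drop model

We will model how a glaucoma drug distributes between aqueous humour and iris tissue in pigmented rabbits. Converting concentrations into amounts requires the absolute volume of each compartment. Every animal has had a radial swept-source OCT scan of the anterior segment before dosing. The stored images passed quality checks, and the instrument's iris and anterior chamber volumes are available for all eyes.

Pigment hides the iris root and the pupil margin merges with the lens, so automatic outlines usually enclose too little iris, however clear the scan. Using them would understate the drug held in that tissue. We will therefore retrace each slice to the ciliary body junction and pupil edge, prioritising the root, and recalculate volumes after independent review. Human iris readings can run 7-10% low, with chamber readings only about 1% high. The size in rabbits is uncertain, so we will determine it from our own paired values.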